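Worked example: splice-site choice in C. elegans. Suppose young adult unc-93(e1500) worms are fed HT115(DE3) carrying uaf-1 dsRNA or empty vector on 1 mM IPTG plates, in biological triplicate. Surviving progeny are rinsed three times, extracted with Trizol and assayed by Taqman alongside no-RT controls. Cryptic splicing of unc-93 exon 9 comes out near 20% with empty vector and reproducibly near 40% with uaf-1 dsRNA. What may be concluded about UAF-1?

Let's start with what feeding RNAi relies on: worms that eat, tissues that take up the signal, and a protein that turns over or is diluted by growth. C. elegans is the animal it was developed in, and body-wall muscle, where unc-93 acts, responds well. But UAF-1, the large U2AF subunit, is essential, so our surviving progeny may be the least depleted animals. Could they have escaped knockdown and hidden an effect? That would matter if we had seen no change. We see a reproducible doubling against the same bacteria carrying empty vector, so escape would mainly make us underestimate the response.

Next, Taqman comparisons rely on the signal coming from comparable worm RNA. Bacterial dsRNA surviving the rinses could corrupt a measurement of uaf-1 itself, but it carries no unc-93 junctions, and the no-RT controls cover DNA. Our survivors might be developmentally delayed, so we should match stages. Still, we are measuring a proportion within one gene's transcripts, so changes in muscle mass or expression largely cancel. Age would have to double cryptic site use by itself, and nothing here suggests that.

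We can therefore conclude that UAF-1 influences 3′ splice-site choice in unc-93(e1500), with normal levels favouring the regular site over the cryptic one in exon 9. Knockdown raises cryptic use from about 20% to 40%. That fits U2AF's role in 3′ splice-site recognition, although it doesn't establish direct action at this site or tell us what complete loss would do. A UAF-1 immunoblot would show how much depletion produced the shift.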